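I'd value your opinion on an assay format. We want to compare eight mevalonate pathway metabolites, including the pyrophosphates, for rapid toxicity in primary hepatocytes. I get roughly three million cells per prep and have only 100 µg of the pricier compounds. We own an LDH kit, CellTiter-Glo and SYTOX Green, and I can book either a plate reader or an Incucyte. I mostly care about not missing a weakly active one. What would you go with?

I'd use SYTOX Green on the Incucyte, in 384-well plates. Counting individual dead cells against each well's own baseline gives you a good chance of catching a small or delayed effect. LDH is less sensitive here because hepatocyte preps leak appreciably anyway, and with CellTiter-Glo, 5% killing disappears into seeding variation.

Seed about 8,000 cells per collagen-coated well, avoiding the edges, wash off unattached cells after three to four hours, and assay the next morning. Six twofold dilutions from 200 µM, in triplicate, plus controls, will take about 1.8 million cells. At 30 µL per well, you'll use just under 30 µg of each larger pyrophosphate per prep, leaving enough for three independent preps.

Dilute and dose in HEPES-buffered saline with glucose but no calcium or magnesium, wait 10 minutes, then add CaCl₂ to 2 mM, keeping the delay constant. Rapid killing by farnesyl pyrophosphate needs extracellular calcium, but calcium can also precipitate it, so adding calcium last may reveal activity at severalfold lower doses. That gain is uncertain for hepatocytes and the other metabolites, so also run the top dose with calcium throughout, with vehicle controls for both formats. Omit serum and albumin, which can mask the lipophilic compounds. If stocks come in methanol and ammonia, evaporate and redissolve them, or match the vehicle carefully.

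Use about 100 nM SYTOX, take a baseline at 10x, then image every 10 to 15 minutes for four hours. Scatter at least twelve vehicle wells across the plate, and include a digitonin titration to show that you can detect slight killing. Finish with 0.1% Triton and express newly positive nuclei as a fraction of those initially negative, which also accommodates binucleate cells. Follow up any dose-related rise that repeats across preps, and retest negatives overnight in serum-free culture medium, taking cheap ones such as mevalonate into the low millimolar range.

The plate reader is better if killing is over within minutes and you need to rank the rates. CellTiter-Glo is worth adding on a few parallel top-dose wells, since it can catch a compound that drains ATP without breaching the membrane.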